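A test of presence overstates success when the goal demands further steps. Drug-arrested Leishmania parasites can keep out a death stain although most of their cultures never regrow during observation. An intact membrane doesn't establish the ability to divide, and why some lines recover better is unknown.

Likewise, in ageing flies with flight defects, a membrane stain can show long nerve branches whose terminals have lost synaptic proteins. Measuring branch length misses the decline. In each case, the easy signal survives the failure that matters.

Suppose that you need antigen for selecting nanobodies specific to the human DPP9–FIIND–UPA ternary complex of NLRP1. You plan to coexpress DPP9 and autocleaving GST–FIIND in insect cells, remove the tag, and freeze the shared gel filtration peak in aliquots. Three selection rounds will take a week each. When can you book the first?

This schedule would start on evidence of association, which can persist without full assembly. The shared peak is your unstained parasite or long branch, and bound free UPA is the regrowth or working synapse. You could spend three weeks selecting against mostly bare DPP9.

Autocleavage can leave FIIND tightly assembled, freeing too little UPA, while the weak binary complex still coelutes. Experience varies among labs, so make the booking depend on a check.

1. Add a third virus encoding SUMO fused directly to UPA residue 1213, and keep a two-virus control.
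2. Purify both, discarding void and oligomer fractions.
3. Run SEC–MALS at 0.5–1 mg/ml, fitting each part of a double peak separately.
4. Read 190–200 kDa as DPP9 alone. Book selection once a leading peak reaches about 250–265 kDa.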